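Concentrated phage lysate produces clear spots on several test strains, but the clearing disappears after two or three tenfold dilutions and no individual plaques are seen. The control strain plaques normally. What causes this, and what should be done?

The phage is most likely killing those strains without multiplying in them. The main possibilities are:

1. Lysis from without or abortive infection kills cells at high phage doses. Check adsorption, then measure whether phage numbers rise in liquid culture.
2. Bacteriocins or endolysin have carried over in the lysate. Spot a phage-free host preparation and a 100 kDa filtrate of the lysate. If either clears, purify the phage and retest.
3. Infection is productive, but the plaques are too small to see. If phage numbers rise in liquid, try 0.3% agarose overlays, a lighter lawn and 5 mM calcium and magnesium.

Also plate 100 µL of the dilutions around the endpoint in full overlays to catch rare plaques. Without plaques or amplification, record these strains as showing clearing only, and exclude them from the productive host range.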